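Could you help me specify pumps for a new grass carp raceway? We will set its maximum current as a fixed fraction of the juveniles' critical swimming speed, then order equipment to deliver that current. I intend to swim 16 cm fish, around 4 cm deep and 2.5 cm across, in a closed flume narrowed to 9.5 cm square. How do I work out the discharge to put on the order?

Going straight from that flume to an order would leave you with undersized pumps. Your fish's cross-section is π × 4 × 2.5 / 4, about 7.9 cm², or almost 9% of the opening. Although that is within the accepted 10%, such carp fall nearly a quarter short of the critical speed they reach at 2%. Space for the tail does not protect them, and the Bell–Terhune formula closes only around a fifth of the gap. Discharge scales with speed, so your order inherits the error.

Measure in a section of 7.9 / 0.02, or roughly 400 cm². Make it 20 cm square and 96 cm long, with straightened, calibrated flow. The flume will need about four and a half times as much flow at each speed.

If you can only borrow such a rig briefly, compare it with a 13 cm square section, which is below 5% but not known to be adequate. Allocate similar-sized fish randomly, matching length of section, temperature and protocol. Continue in the smaller one only if the confidence interval excludes a corrected difference that would change your purchase.

Then multiply the accepted speed by your chosen fraction and the raceway's wetted cross-section, and order for that discharge.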